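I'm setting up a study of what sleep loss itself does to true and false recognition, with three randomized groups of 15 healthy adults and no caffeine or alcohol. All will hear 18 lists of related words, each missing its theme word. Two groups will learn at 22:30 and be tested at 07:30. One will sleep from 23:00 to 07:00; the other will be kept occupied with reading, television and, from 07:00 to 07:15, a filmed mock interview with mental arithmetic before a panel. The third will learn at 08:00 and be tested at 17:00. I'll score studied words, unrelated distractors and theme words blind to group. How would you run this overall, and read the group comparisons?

The two night groups share learning time, test time and delay, so they are your main comparison. I wonder about cortisol, though, since it affects retrieval. Sleepers will have their ordinary waking rise, but the wake group gets something extra. A filmed panel interview with arithmetic is essentially the Trier Social Stress Test. Cortisol typically peaks roughly 20–30 minutes after that begins, just as your test starts. Acute stress tends to impair retrieval and may shift false recognition too. Only the sleep-deprived group receives it, so neither blind scoring nor the daytime group can separate the two causes.

As planned, a difference would reflect sleep loss, acute stress or both. I would replace the interview with quiet activity, verify sleep and wakefulness, and sample saliva before testing. Then compare hits and theme endorsements, each against unrelated false alarms. If the night-wake group differs from both others, that points to sleep loss. If both wake groups differ similarly from sleepers, that points to an effect of sleeping after learning.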